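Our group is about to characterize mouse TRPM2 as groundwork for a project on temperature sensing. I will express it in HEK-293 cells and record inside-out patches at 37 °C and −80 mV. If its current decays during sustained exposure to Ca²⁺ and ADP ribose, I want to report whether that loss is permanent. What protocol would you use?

Most people would rinse with 1 mM EGTA and call a missing second response permanent. Human TRPM2 shows why that is premature. It stays inactivated in EGTA, yet can regain some current in Mg²⁺-free, ligand-free 10 mM CDTA, likely through loss of tightly held Ca²⁺. That evidence is thin, amounting to an unmeasured example, and whether it carries over to mouse is an open question.

Maintain 10 µM dioctanoyl-PIP₂ and 200 µM AMP, and apply about 110 µM Ca²⁺ with 32 µM ADP ribose. If the current inactivates, divide your patches among EGTA, 10 mM CDTA loaded to about 1 nM free Ca²⁺, and plain 10 mM CDTA. Use identical wash times without Mg²⁺ or ADP ribose, followed by a 1–2 s agonist pulse. Examine the second decay too, because recovered human channels seem to inactivate unusually fast.

Choose EGTA if it suffices. Recovery in loaded CDTA but not EGTA suggests another chelator effect. If plain CDTA alone restores current, adopt it, with Ca²⁺ trapping as your tentative account.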